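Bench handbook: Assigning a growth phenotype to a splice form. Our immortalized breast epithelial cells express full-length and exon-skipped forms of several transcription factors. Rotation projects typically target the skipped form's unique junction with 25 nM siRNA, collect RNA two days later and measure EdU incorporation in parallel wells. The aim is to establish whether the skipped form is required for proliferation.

1. Plan for full-length RNA to change too. Unmatched isoforms often shift upward or downward, depending on the siRNA, though generally less than the target. No numerical range is established, so run a pilot.

2. Use four individual siRNAs if the junction permits, since two can agree misleadingly. Include a whole-gene pool and two separate non-targeting transfections to reveal noise.

3. Run skipped, full-length and shared-region qPCR on every sample. This matters most, because one siRNA's behavior does not predict another's.

4. Report skipped (T) and full-length (S) levels as 2^(−ΔΔCt), plus T/S. Entering 100% for S can misstate the skew.

5. Transfect on three occasions, and trust recurring shifts beyond control scatter. Check consistency by comparing the shared signal with fT + (1 − f)S, where f is the skipped form's starting fraction.

6. Require T clearly below both control and S, because matching declines indicate whole-gene knockdown.

7. Compare EdU with T, S and T/S. Attribution is firmest when the effect withstands opposite shifts in S and differs from full-length knockdown.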